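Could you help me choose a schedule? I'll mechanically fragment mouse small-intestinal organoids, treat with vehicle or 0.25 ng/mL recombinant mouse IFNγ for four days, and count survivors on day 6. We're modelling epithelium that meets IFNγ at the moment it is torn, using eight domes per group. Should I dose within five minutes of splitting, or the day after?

People often ask about IFNγ's species specificity, but your mouse protein matches your cells. A subtler issue is treatment hard on the heels of handling, when a provoked response can masquerade as normal behaviour. Blood vessel cells, for instance, express introduced genes poorly, probably because the delivered DNA alarms them. In organoids, your dose reduces establishment when given immediately, though not after 90 minutes, which can mislead anyone studying undisturbed growth.

For that to be an error, however, the injury must be incidental to the question. You are modelling the moment of tearing, so the heightened sensitivity is exactly what you want to measure, and a day's wait would miss it. Put IFNγ in the first medium, within five minutes, handle vehicle wells identically, and run your four-day exposure as planned.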